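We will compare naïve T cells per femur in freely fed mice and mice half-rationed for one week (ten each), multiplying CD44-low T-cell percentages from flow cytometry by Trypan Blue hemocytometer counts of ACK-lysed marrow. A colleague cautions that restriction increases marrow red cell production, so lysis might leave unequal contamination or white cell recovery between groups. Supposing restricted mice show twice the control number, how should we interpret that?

Let's write the calculation up first: naïve T cells per femur equals the flow fraction times the hemocytometer count. If both measurements describe the same population, anything extra in the tube lowers the fraction and raises the count by the same factor, so it cancels. That covers nucleated red cell precursors, which largely survive ACK, provided we use all live nucleated cells as our flow denominator.

Our colleague's concern bites when we count cells on the hemocytometer that we then gate out on the cytometer. How much of that would we need? To manufacture a doubling, starting from clean controls, half of everything counted in the restricted samples would have to be red cells missing from the flow denominator. ACK normally removes the great majority of mature red cells, and the survivors look smaller than most marrow leukocytes. Even if, as a rough and generous estimate, our miscount rose from 5% to 15%, we would inflate the ratio only about 1.12-fold.

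Now let's try unequal white cell recovery, which wouldn't cancel. We would have to recover T cells half as efficiently from controls as from restricted mice. A brief, identically timed lysis spares most lymphocytes, and the buffer is in large excess over a femur's red cells, so we have no good reason to expect that gap. We should also ask whether T cells merely look enriched because other marrow cells disappear on half rations, but multiplying by the total count already corrects for that.

So we should read the result as a real, roughly twofold increase in naïve-phenotype T cells per femur, with lysis differences unlikely to do more than nudge its size. We should match the flow denominator to the cells counted and report percentages and total cellularity alongside. The increase fits greater homing, retention or survival in marrow, although these counts won't tell us which, or imply more naïve T cells in the whole mouse.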